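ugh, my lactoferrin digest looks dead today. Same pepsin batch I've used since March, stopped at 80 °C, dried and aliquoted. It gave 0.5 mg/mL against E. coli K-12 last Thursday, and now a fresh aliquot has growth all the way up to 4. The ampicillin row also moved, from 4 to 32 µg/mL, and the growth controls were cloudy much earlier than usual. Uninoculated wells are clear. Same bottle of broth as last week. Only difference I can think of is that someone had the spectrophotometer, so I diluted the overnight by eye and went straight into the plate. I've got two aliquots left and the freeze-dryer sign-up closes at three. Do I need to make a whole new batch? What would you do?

No, I wouldn't make a new batch. You almost certainly put in too many cells. Ampicillin shifted eightfold too, and the growth controls came up early, neither of which a dead digest would cause. Cationic peptides are very sensitive to inoculum, and judging an overnight by eye can easily leave you far too high.

Repeat the plate with one aliquot and leave the other frozen. If today's leftover solution has been kept cold, use that instead. Prepare the culture as you did last Thursday, adjust to an OD600 of about 0.1, then dilute to 5 × 10⁵ CFU/mL in the wells, roughly 1:100 to 1:200 overall. If the spectrophotometer is taken again, use the plate reader with a path length correction or a 0.5 McFarland standard. Include ampicillin, and check the count by diluting 10 µL from a freshly inoculated control well into 10 mL and plating 100 µL. You want about 50 colonies.

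If both MICs return to within a dilution of normal, you're done. If both stay high at the right count, streak for purity and restart from the frozen K-12 stock. Only if ampicillin recovers and the digest doesn't would I try the last aliquot and then remake it.

With stocks this low, book a freeze-dryer slot before three anyway if it's easy to cancel.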